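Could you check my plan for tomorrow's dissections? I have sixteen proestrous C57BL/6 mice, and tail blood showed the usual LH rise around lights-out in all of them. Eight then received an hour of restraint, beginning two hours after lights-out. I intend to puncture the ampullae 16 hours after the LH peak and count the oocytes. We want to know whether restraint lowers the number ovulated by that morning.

Go ahead with your ampullary counts. They can mislead when a treatment comes early enough to advance ovulation, giving oocytes time to move down the oviduct before collection. In that case you would search the whole tube and record their position. Your restraint began after a normally timed surge, so any oocytes released should still be in the ampullae at 16 hours.

Place the oviducts in buffered saline, confirm that controls have swollen ampullae, and release the cumulus masses. Add the two sides for each mouse and compare totals between groups.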